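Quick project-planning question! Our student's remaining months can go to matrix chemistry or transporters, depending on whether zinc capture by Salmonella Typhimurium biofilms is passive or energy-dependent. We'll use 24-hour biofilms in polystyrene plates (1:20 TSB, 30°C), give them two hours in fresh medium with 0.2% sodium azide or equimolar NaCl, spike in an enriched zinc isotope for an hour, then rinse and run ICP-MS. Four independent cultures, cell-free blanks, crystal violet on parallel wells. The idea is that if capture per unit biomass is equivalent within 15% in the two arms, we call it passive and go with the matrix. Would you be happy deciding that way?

At 0.2%, azide is about 30 mM, so the NaCl arm usefully matches sodium and ionic strength, both of which could affect zinc binding. Azide also complexes zinc, though weakly enough that it isn't my main concern. The blanks cover binding to plastic, the isotope distinguishes new capture from existing zinc, and crystal violet should catch substantial detachment.

What I'm less sure of is whether the arms differ enough in energy supply. Azide inhibits respiration, but Salmonella can make ATP by fermentation. TSB contains glucose, roughly 0.7 mM even at your dilution, and you supply it fresh along with the inhibitor. A thin biofilm could plausibly keep fermenting through the zinc pulse, and cells in its oxygen-poor regions may depend little on respiration anyway. The high-affinity zinc importer ZnuABC runs directly on ATP, so it could keep working in both arms.

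That makes equivalence ambiguous. You could land within 15% because capture is passive, or because the treated cells still had enough energy to transport zinc. More cultures would only tighten the estimate without separating those explanations, and this is the outcome on which you would stake the student's remaining months.

I would therefore change the treatment before using that rule. Run the preincubation and pulse in a simple defined medium, giving one arm glucose plus NaCl and the other azide plus 2-deoxyglucose with no usable carbon, at the same pH and zinc concentration. Then measure ATP in parallel wells at the start and end of the pulse, before paying for ICP-MS. If it hasn't fallen to a small fraction of the fed control, say below a tenth, lengthen the depletion and hold off interpreting capture.

With ATP that low, equivalent capture would be reasonable grounds for calling it mostly passive and starting on the matrix, while a clear drop beyond your margin would favor transporters. I'd be happy to assign the student on that version of the experiment.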